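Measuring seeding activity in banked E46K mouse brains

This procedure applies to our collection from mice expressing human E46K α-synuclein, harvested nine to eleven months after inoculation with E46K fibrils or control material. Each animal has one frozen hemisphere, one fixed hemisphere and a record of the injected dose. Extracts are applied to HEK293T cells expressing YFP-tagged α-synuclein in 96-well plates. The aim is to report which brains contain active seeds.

1. Plate cells expressing full-length E46K,A53T α-synuclein–YFP. This choice matters most, because the E46K-only reporter can stay at background even with heavily affected brain. HEK293T cells divide about once a day and may lose slow aggregates that neurons would retain. E46K is thought to provide a compatible fold, and A53T the speed to keep up.

2. Reconsider the line for samples outside this collection, since both inoculum and host matter. Use wild-type or A53T reporters for wild-type fibrils passaged in E46K mice, and also for multiple system atrophy seeds, which E46K blocks. For unfamiliar seeds, pilot several lines, including the matching variant with and without A53T.

3. Validate with brain already shown to contain aggregates by staining or blotting. Recombinant fibrils are insufficient, because the range of reporters they seed can change after passage through an animal.

4. Image after about four days, and divide total aggregate fluorescence by cell count. Compare each line with its own wells of control-inoculated brain, as backgrounds differ severalfold. Keep the line that best distinguishes known positives from controls.

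5. Check every negative against phosphorylated α-synuclein staining and a blot for insoluble total α-synuclein. Aggregates without a cell response point to an unsuitable reporter. Assay healthy-looking animals too, since seeding can occur without symptoms or phosphorylated inclusions.

6. Check every positive for residual inoculum, which could itself seed the cells. Its maximum concentration equals the injected mass multiplied by the fraction of the brain loaded per well, divided by the well volume. This must lie well below the detection limit from a fibril titration.

The double mutant has narrow support from a single cell type, and the speed explanation has not been tested directly, so never skip step 3. Adding A53T may not help with other mutations or patient-derived E46K seeds, and neurons or cell-free assays may not need it.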